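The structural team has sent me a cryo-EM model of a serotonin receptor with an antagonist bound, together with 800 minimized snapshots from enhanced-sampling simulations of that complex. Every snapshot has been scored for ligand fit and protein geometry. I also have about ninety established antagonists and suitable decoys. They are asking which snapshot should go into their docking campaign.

The natural first move is to keep snapshots whose ligand still fits the density. But I'll be docking into empty cavities, and a ligand that shifted or dropped a key contact may have shaped the most useful one.

So I'll describe about 25 top-scoring snapshots by which residues make which interactions, cluster those fingerprints, and carry forward each cluster's best, counting isolated snapshots as clusters. Early retrieval of antagonists over decoys will decide, with the original model allowed to win. I'm extrapolating from sparse crystal-based evidence, which means checking again with antagonists excluded from selection.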